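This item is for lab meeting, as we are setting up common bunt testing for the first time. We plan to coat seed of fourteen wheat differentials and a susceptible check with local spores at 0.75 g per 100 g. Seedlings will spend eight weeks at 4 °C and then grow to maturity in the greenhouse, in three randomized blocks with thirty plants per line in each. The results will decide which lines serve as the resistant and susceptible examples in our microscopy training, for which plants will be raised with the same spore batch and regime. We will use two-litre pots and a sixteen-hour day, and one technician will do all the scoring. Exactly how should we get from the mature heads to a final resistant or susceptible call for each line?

The usual call rests on the percentage of bunted heads, so let's see whether anything in our setup would make that misleading.

Poor spores or unsuitable conditions could make every line look resistant, but the susceptible check will expose that. Could the check become infected while a susceptible differential escapes? Lines may emerge at different rates, but all carry a heavy spore load through eight cold weeks, which gives slower ones ample exposure. That period should also vernalize the winter types, so we aren't likely to be scoring only a few early heads.

Some resistance genes respond to temperature, and local spores may overcome genes that hold elsewhere. That would matter if we were predicting field performance, but our training plants will get the same spores and regime, so the calls apply where we need them. Randomized blocks cover bench position, and one scorer keeps the judgment consistent.

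That leaves us no good reason to depart from standard scoring. At full maturity, we harvest every head, including late tillers, keeping each line and block separate. The technician opens or crushes the kernels along each head, looking for dark, fishy-smelling spore masses. Any head with at least one bunt ball counts as bunted.

We record bunted and total heads for each block, then divide the summed bunted heads by the summed total and multiply by 100 for each line. We accept the test if the check is heavily infected, fixing a minimum of 50% beforehand, and otherwise repeat it. We then call a line resistant at 10% or less and susceptible above 10%. For teaching, we take the lines nearest zero and those with the highest incidence, with all three blocks agreeing.

We should expect clear examples at both ends, provided the local spores don't overcome every differential. We can be quite confident in those extreme calls, and less so for lines near 10%, which we won't need for the training.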